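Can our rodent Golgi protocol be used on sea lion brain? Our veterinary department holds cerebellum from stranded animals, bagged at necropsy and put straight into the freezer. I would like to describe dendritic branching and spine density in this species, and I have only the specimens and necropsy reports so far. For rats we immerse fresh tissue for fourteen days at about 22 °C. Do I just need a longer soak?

What stands out is that your specimens went into the freezer without fixation. Their own enzymes will get back to work on thawing, and may destroy neurons before the stain penetrates. A longer soak at 22 °C will not bring those cells back.

I would impregnate near 0 °C. Make up mercuric chloride, potassium dichromate and potassium chromate, each at 1%, and cool the mixture first. Let the tissue soften only enough to slice at 3 mm, then seal it in the solution and stand the jar in ice water, shielded from light. Maintain the ice for 30 days, renewing with cold mixture on days 1, 8, 15, 22 and 28. A 4 °C refrigerator is the next best option. Follow with three days in 30% sucrose and cut 100 µm frozen sections.

The severalfold gain in neurons is known only from limited work on human tissue, so test it in sea lion. Stain neighbouring pieces cold and at 22 °C, then compare somata per field, spine density and Sholl intersections. Check reach too, as cold can leave the farthest branches unfilled.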